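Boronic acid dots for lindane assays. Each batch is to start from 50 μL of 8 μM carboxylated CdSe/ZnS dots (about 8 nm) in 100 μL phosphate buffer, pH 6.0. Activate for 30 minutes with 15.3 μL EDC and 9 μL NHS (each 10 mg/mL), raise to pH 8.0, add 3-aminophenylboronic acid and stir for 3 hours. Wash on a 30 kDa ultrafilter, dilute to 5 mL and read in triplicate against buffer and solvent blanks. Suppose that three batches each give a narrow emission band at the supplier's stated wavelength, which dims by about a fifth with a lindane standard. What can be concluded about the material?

The dots have come through the procedure with their emitting cores intact, and the preparation reproducibly gives a fluorescent material that responds to lindane. Dimming by a fifth corresponds to an F0/F of about 1.25 at that standard's concentration.

Damage during coupling would have shown in the spectrum. Emission wavelength depends sharply on core size, so etching into the CdSe would shift the band to the blue, uneven attack would broaden it, and serious lattice damage would extinguish it or add a broad red tail. A narrow band at the stated wavelength in all three batches rules out damage on that scale. This fits the chemistry, since EDC/NHS at pH 6 to 8 is mild and acts on the coating's carboxyl groups, outside the protective ZnS shell. Any modest loss of brightness cancels when each batch is compared with its own lindane-free reading, and the solvent blanks account for the standard's vehicle.

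The batches, nominally 80 nM assuming full recovery, are ready for calibration across lindane concentrations to establish working range and selectivity.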